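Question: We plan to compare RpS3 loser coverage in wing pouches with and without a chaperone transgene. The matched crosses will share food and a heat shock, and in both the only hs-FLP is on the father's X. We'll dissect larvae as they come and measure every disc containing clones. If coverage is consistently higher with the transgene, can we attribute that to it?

Best answer: Taking animals as they come raises the possibility that your groups contain different mixtures. In ancient dental plaque, a shifting mixture of two bacterial species can look like evolution in one.

That error needs at least two kinds of member in the scored material. With Minute clones, these are usually the sexes: males have substantially lower coverage despite no detectable difference in border death, so a female-rich group mimics rescue.

Your sons, however, inherit no FLP and make no clones. Every measured disc is female, and your comparison is already within one sex. Dissect as planned, and attribute a reproducible increase in coverage to the transgene.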